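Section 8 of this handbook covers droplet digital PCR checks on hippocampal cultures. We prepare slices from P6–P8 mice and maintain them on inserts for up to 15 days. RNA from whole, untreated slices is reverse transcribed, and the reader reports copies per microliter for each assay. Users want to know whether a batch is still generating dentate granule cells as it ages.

1. Assay DCX, Hes5 and a reference gene, and never pass a batch on NeuroD1. Despite marking differentiating progenitors in vivo, NeuroD1 can keep its starting mRNA level through day 15 while new granule cells dwindle by about 90%. Counting molecules more precisely cannot repair that mismatch.

2. Collect pools of four to six slices at cutting and on days 1, 3, 7 and 15. A baseline taken after a week of recovery misses most of the change.

3. Divide target copies by reference copies, divide by the mean day 0 ratio, and multiply by 100. This corrects for input and gives percentage of baseline.

4. Look for both targets near half on day 3 and near a quarter later. Report these as expression only, because neuron production falls more steeply.

5. Verify each new culture condition, because support for these values is limited. Image POMC-eGFP slices daily at fixed exposure, subtract background, and reject transcripts that stay level as fluorescence fades.

6. Revalidate with newborn cell counts when adding drugs, since anti-inflammatory compounds can make DCX and the reporter disagree.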